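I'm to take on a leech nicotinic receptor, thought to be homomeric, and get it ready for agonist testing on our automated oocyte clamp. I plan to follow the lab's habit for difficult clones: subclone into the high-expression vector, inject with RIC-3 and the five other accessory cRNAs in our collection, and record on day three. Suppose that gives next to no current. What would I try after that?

My instinct would be to find a seventh helper. But I'd already have six acting together without knowing what any one does, and reaching for another assumes that the trouble must be something missing. It could equally be something present. Too much of a few components might jam an assembly process, and every extra transcript might take ribosomes from the receptor.

I know that a reluctant nematode receptor can respond with one helper added to RIC-3 and go quiet with several. The reason isn't established, and I don't know that leech receptors do it. Still, one of my five extras might be doing its job while the others undo it. I'd write off the collection and go hunting for something I already own.

So my next move would be to take the mixture apart. Helpers don't simply stack, and their joint failure wouldn't tell me that any one is useless. I'll make receptor plus RIC-3 the baseline and give each extra its own group, resisting the urge to keep supposed partners together. I'll start at 12.5 ng per cRNA in 50 nL, with 12 to 15 oocytes per group and a proven relative as a control, and compare them on the same day, watching for mere tens of nanoamperes. If everything stays silent, I'll try pairs. If one group responds, I'll repeat it with another frog, then add proteins back individually and keep only those that make the current larger.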